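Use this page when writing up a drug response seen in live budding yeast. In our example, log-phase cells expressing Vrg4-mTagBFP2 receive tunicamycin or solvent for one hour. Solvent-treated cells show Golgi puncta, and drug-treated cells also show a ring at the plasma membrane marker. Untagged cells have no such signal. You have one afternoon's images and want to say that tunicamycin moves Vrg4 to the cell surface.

1. Withhold the claim. Limited, qualitative evidence shows that many mTagBFP2 fusions form spurious rings in some experiments. Your controls only exclude autofluorescence and confirm position.
2. Substitute GFP, keeping promoter, linker, terminus and copy number, to isolate the fluorophore's effect.
3. Compare both strains side by side, treated and untreated, on three or more days. Score each day's ring fraction separately, because the artifact comes and goes.
4. Conclude movement only if GFP rings also reproducibly follow treatment. If only mTagBFP2 forms rings, report a probable tag artifact.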